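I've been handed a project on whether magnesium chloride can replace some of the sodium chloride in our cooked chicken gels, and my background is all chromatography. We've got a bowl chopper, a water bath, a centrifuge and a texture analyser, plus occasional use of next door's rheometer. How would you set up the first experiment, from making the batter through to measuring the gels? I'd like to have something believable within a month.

I'd compare 2% NaCl with 25% and 50% replacement at equal ionic strength. Per kilogram of batter, that means 20 g NaCl, 15 g plus 5.8 g magnesium chloride hexahydrate, and 10 g plus 11.6 g. Add 10 g NaCl alone to show whether magnesium helps beyond simply cutting salt.

Use 80% trimmed, minced breast, with salts and ice making up the rest, and omit phosphate, which binds magnesium. Chop for three minutes, staying below 12 °C, and record pH, since magnesium tends to lower it. Fill 50 mL tubes, spin at about 500 g for three minutes to remove air, and cook at 80 °C until a spare tube's core reaches 75 °C. Cool in ice and refrigerate overnight.

Blot and weigh the gels for cooking loss. Cut six 20 mm tall cylinders per batter and compress twice to 50% at 1 mm/s, at room temperature, for hardness and cohesiveness. For water holding, weigh pieces before and after spinning over filter paper at 1,000 g for ten minutes.

Practise in week one, then make all four formulations in random order on three days with separate meat lots. Analyse by ANOVA with day as a block, treating cylinders like repeat injections. Use week four for repeats, or a 20 to 80 °C rheometer sweep if differences need explaining.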